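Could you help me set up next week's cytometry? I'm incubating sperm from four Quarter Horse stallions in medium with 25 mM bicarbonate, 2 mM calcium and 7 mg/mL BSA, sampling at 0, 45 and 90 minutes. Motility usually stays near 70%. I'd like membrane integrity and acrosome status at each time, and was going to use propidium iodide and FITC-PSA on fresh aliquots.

Your medium makes swimmers clump, so gating would exclude them, lowering apparent integrity by roughly 20–30 points and exaggerating total acrosome reaction.

Instead, stain each diluted aliquot with fixable red viability dye (1 µL/mL, 30 minutes) and fix in 2% paraformaldehyde before any dispersal can damage membranes. Wash, give 10 minutes in 1% Triton X-100, wash, and resuspend in Accumax. Add FITC-PSA for 10 minutes and run, scoring PSA-dim cells as reacted.

Measure total motility at every time. If integrity falls much below it, look for remaining clumps.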